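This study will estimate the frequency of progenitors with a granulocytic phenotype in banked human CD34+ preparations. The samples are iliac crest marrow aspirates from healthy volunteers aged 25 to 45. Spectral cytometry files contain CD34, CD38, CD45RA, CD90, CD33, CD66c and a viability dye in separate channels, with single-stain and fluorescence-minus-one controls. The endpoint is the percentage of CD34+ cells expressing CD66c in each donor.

The data arise when labeled antibodies bind surface antigens and the cytometer records each cell's fluorescence. Reading a positive signal as a lineage phenotype depends on the tissue and its developmental stage. In second-trimester fetal liver, CD66c and CD33 extend across much of the CD34+ compartment, so they must be mapped against stem cell markers before being used to assign lineage or remove cells.

These samples are adult marrow, which is the setting that the conventional interpretation of CD66c describes. The fetal concern does not apply, and the analysis will use standard gating without an additional mapping pilot.

1. We will verify unmixing with the single-stain controls and exclude periods of unstable flow.
2. We will remove debris, doublets and dead cells, then select CD34+ events with low to intermediate side scatter.
3. We will set the CD66c threshold using the marrow fluorescence-minus-one control and apply the same rule to every donor.
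4. We will calculate the endpoint as 100 × CD66c+CD34+ events / all live CD34+ singlets. We expect a small positive subset, but will take its size from these files, since values depend on the donor and antibody clone.
5. We will treat the positive gate as the one that limits precision. Its relative counting error is approximately 1/√n, where n is the number of positive events, so 400 events give about 5%. Samples with fewer than 100 positive events will be flagged.
6. We will report each donor's percentage and event count, together with the group median and range. CD33 will be described separately, because it is not specific to the granulocyte lineage.

The CD66c-positive subset will be reported as having a granulocytic phenotype, as is customary for this tissue. The endpoint makes no claim about colony formation or engraftment, so no sorting or functional assay is planned.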